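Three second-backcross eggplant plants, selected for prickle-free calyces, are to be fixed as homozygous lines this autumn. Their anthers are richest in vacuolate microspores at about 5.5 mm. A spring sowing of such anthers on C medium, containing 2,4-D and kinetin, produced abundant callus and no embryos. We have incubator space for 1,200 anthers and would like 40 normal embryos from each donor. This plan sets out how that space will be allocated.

Allocation will wait for a pilot on a second induction medium. With staging already confirmed, filling the incubator with more C plates would probably reproduce the callus, whereas a different formulation may give embryos directly.

Buds will be held at 4 °C for 24 hours and surface-sterilised. For each donor, three dishes of 15 anthers will be laid concave side down on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Three matching C dishes will serve as controls, as the new recipe has been little tested across families. Eight dark days at 35 °C will precede culture at 25 °C with 16-hour diffuse lighting. After induction, anthers will pass to fresh R medium every 15 days.

We will tally embryos apart from callus at four and eight weeks, verifying early globular structures by sectioning and disregarding filament callus. Each responding donor's allocation will be 40 divided by its normal embryos per plated anther, excluding albino and abnormal forms. Cotyledonary embryos will move to the MS recipe without zeatin riboside. Flow cytometry and donor-heterozygous markers will establish the regenerants' origin.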